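A ratio conceals an effect when treatment moves both its terms together. Cells, for example, display protein fragments on carriers called MHC class I. Rapidly destroying an abundant protein can increase both its displayed fragment and the total surface carrier, probably because fragment supply is limiting. Fragment per carrier then understates the response.

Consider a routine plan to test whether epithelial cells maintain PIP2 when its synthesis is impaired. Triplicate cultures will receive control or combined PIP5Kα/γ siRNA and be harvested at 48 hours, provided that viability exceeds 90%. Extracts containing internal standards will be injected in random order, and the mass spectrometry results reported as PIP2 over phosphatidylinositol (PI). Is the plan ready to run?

Nothing in it tests whether the denominator holds still, so a shared change would go unseen. PIP2 corresponds to the fragment and PI to the carrier, except that here both may fall. This knockdown can lower PI in viable cells, although how widely that holds is unknown. Matching losses would give a precise, flat ratio and a false claim of compensation. The standards correct only for recovery.

The plan needs two additions. First, seed cultures identically, count cells, and compare PI against its standard alone. Retain the ratio only if the confidence interval rules out a consequential shift. Second, prepare a fallback, because normalising to protein or other phospholipids may be too imprecise. If PI shifts and the substitutes cannot resolve the change, report PIP2 as undetermined and proceed to a 30-minute inhibitor titration with its own PI check.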